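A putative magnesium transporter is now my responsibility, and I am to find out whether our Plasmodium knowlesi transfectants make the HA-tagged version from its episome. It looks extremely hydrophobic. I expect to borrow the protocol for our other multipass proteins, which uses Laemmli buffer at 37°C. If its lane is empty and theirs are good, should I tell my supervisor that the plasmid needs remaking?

That would be premature. A protein this hydrophobic can stay invisible in Plasmodium lysate treated at 37°C, then give a band after room-temperature treatment, however well the others blot. I am leaning on uncontrolled bench experience with one protein, but trying it is cheap.

I'll save some lysate, made with protease inhibitors and digested with DNase I. If my lane is empty, that portion gets an equal volume of 2X Laemmli buffer and 45 minutes on the bench. The others stay at 37°C. Before proposing any cloning, I'll blot it against untagged parasites and look for a faint, possibly undersized band.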